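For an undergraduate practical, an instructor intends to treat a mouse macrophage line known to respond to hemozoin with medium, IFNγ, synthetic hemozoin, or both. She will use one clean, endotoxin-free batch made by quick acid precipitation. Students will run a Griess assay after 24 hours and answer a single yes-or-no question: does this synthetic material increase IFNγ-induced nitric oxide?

The students are asked only whether this material raises the response. In a responsive line, nanocrystals, parasite-sized crystals and larger ones all do.

Controlled synthesis, sizing and an equal-heme comparison with natural pigment become necessary for claims about potency or malaria. Quickly precipitated nanocrystals are stronger by mass than parasite-sized synthetic crystals in a murine macrophage line, yet acid precipitates of unchecked size can be weaker than natural pigment. Neither difference changes this class's answer, so she should run the practical as planned.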